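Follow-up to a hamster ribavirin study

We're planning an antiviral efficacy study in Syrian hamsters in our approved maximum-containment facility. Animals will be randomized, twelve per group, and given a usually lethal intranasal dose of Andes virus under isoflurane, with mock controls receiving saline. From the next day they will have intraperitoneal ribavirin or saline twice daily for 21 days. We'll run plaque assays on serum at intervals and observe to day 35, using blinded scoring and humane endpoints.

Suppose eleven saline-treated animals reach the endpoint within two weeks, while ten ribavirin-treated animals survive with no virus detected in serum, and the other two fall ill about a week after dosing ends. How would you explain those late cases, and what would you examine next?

Let's first ask whether our survivors simply missed their inoculum. Eleven of twelve randomized controls reached the endpoint, so we might expect about one missed exposure per group, nowhere near ten. Nor would that readily explain late illness.

What can our serum assays miss? They say little about virus in tissues. Ribavirin suppresses replication without necessarily clearing it, and antibody can mask infectious virus in serum. A small lung reservoir could therefore expand after dosing stops, and a week fits that well.

Could something else make these two ill? Drug toxicity should be easing by then, although an injection-related infection is possible. Spread from cage mates deserves a look if animals share housing, but requires an animal that was still shedding.

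Our likeliest explanation is suppressed infection that resumed after withdrawal, in a study showing real protection. We should examine both animals for pulmonary oedema, viral RNA, antigen and infectious virus in lung, and check the abdomen and haematocrit for other causes. Stored sera can show whether viral RNA rose after dosing and whether neutralising antibody lagged. In the ten survivors, nucleocapsid antibodies and tissue RNA would help establish infection and clearance. Since relapse came near day 29, we should also extend observation beyond day 35.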